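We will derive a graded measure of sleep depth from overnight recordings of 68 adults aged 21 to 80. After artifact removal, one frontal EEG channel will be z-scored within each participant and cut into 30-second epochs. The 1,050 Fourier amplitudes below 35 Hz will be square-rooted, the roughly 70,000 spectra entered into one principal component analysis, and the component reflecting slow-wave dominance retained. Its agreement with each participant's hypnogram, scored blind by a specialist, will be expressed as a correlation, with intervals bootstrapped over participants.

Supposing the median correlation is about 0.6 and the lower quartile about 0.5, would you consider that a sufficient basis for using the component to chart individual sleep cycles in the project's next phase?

Let's start with what 0.6 is measuring. We are comparing a continuous, somewhat noisy value with a few discrete stages. Depth varies considerably within N2 while the hypnogram stays flat, and REM has no natural position on a depth scale. Even an excellent measure would therefore fall well short of 1. Cycles also span roughly 180 epochs, so smoothing over five to ten minutes will suppress epoch noise while preserving their shape.

Now, could one pooled PCA fit individuals badly? We span ages 21 to 80, and slow waves shrink with age while spindle and alpha frequencies differ between people. To spoil the measure, those differences would have to change the spectral direction in which sleep deepens. But the shift towards slow activity is broad, large and shared by almost everyone, and z-scoring removes overall amplitude differences. The remaining differences should mostly alter each person's offset and range, neither of which affects a within-person correlation. More directly, our correlations already test the pooled component person by person, and three quarters reach about 0.5 or better. Personal fits might gain a little, but we would lose a common axis.

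We should also ask whether the correlation could come just from separating wake from sleep, or from the overnight decline, with no cycles in it. That would require the component to miss the repeated alternation between deep NREM and REM. Since that alternation is among the largest changes in frontal slow-wave activity, this is unlikely, and overlaying traces on the hypnograms will readily show it.

So yes, we have a sufficient basis for charting individual cycles in comparable recordings. We would freeze the loadings and sign, smooth lightly, and inspect the weakest quarter, especially older sleepers with shallow swings. We can read the traces as relative depth and approximate cycle timing, keeping the hypnogram for exact REM onsets and awakenings.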